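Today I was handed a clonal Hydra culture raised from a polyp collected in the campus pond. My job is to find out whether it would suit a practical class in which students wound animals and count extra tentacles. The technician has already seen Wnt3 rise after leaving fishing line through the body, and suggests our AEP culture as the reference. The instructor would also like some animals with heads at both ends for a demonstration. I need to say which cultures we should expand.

My first need is a reference that actually makes ectopic heads. AEP would probably give none, and two blank dishes would tell me nothing about the pond clone. Basel and 105 respond, so I will request Basel. The Wnt3 result cannot decide this, because AEP induces Wnt genes too, just as those two do.

I will take heads and feet off pond and Basel polyps, immediately skewer them across the middle for 12 hours, and tally ectopic tentacles four days after wounding. Intact skewered animals will be my negatives, and a quick in-and-out puncture will show what duration contributes. If only Basel responds, I will suspect the clone's background and expand Basel for the class.

The demonstration needs something more. After threading trimmed Basel lengthwise for 12 hours, I must slice off the oral half, or its regenerating end will keep the other end from becoming a head.

Little is known about how widely strains differ, and I cannot predict a wild isolate. My own pilot frequencies will set the number of polyps per student.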